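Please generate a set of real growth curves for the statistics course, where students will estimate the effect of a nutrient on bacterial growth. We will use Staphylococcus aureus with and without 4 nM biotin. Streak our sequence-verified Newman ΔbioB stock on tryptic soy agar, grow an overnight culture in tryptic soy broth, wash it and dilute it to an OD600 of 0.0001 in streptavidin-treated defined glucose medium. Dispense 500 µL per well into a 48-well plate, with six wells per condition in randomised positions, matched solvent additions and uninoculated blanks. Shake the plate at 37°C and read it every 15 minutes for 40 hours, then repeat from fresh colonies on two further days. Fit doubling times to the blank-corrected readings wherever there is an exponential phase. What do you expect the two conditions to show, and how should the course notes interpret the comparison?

Without BioB, this strain cannot finish making biotin, so I expect the supplemented wells to grow after several hours below detection and the unsupplemented wells to stay essentially flat. Tryptic soy broth will load the cells with biotin that washing cannot remove, but starting at an OD600 of 0.0001, even five or six residual doublings would barely register. Carried-over fatty acids should be similarly negligible at that dilution.

Solvent and plate position are already matched, and the blanks should reveal contamination or drift over 40 hours. Leftover streptavidin could capture the 4 nM supplement and flatten both conditions, though that is unlikely if the treatment used beads that were then removed, and the first plate would make it obvious. Clumping may roughen the later readings without obscuring so large a contrast.

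My real concern is what the students would be comparing. The zero-biotin wells look like a baseline, but they hold an engineered auxotroph that probably cannot sustain growth at all. There would be no doubling time to set against the supplemented one, and fitting drift would produce an enormous, meaningless effect. Dropping the failed fits would erase the control group. Nor would the contrast describe S. aureus generally, since the parent makes its own biotin and would probably respond very little. Intermediate concentrations should give something estimable, most likely a graded final density with similar early growth rates, although I am unsure exactly where limitation will begin.

I will keep the protocol and use spare wells for 0.04, 0.13, 0.4 and 1.3 nM biotin, six wells each, so that students can estimate the effect on final density with the three days as independent replicates. If the curves come out as expected, the notes will present zero versus 4 nM as showing that this mutant requires biotin, and will record flat wells as having no detectable growth and no estimable doubling time.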